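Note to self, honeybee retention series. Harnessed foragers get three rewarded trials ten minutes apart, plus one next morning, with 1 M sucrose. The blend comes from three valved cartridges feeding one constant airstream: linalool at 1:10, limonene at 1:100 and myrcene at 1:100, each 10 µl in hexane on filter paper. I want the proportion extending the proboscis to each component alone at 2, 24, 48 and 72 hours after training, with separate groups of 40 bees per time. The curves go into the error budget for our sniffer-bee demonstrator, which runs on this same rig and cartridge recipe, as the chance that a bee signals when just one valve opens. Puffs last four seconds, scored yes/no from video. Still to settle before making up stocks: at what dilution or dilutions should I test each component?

A bee in training meets linalool loaded at ten times the level of either other component. Limonene and myrcene are more volatile, so the ratio at her antennae won't be ten to one, but she may still learn mostly linalool and respond weakly to the others. That tempts me to test everything at one dilution, or to match vapour concentrations.

Would that answer my question, though? It might help if I were comparing how memorable the compounds are. I need the chance that she signals when one valve opens on this rig, and in that event she gets whatever that cartridge normally delivers. If she ignores myrcene at 1:100 because it is faint or was overshadowed, that low response belongs in the error budget. Raising it to 1:10, or dropping linalool to 1:100, would measure an event the demonstrator never produces. A dilution series would spend bees on the same irrelevance.

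Could one open valve deliver a different dose from its share of the blend? The constant airstream should limit that, and any difference will recur in the demonstrator. The same goes for residual hexane and the mechanical cue of switching, so I have nothing to subtract.

What she would meet only in my test is a run of unrewarded single odours. Separate groups keep extinction from carrying between time points, but within a session her third response could be lowered by the first two puffs. Balancing the order costs nothing. Forty bees gives a 95% interval of roughly 15 percentage points either way at worst, which is another reason not to divide them among dilutions.

I'm confident the training dilutions are right. I'll test linalool at 1:10, limonene at 1:100 and myrcene at 1:100, each as 10 µl in hexane through its own valve, with order balanced across bees.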